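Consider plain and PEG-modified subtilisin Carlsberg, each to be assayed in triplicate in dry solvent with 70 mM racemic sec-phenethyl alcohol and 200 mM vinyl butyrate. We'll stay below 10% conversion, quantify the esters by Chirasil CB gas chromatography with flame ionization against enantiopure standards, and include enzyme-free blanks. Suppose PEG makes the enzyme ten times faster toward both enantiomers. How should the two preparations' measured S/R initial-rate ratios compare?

We might wonder whether the leftover substrates could crowd the product peaks. However, vinyl butyrate is much more volatile and elutes early, while the alcohol and its butyrate esters differ enough in size and polarity to separate on this column. Our standards locate the esters, and the blanks would expose any substrate signal beneath them. Staying below 10% conversion also keeps the alcohol close to racemic, so the ratio of initial rates reflects the enzyme's own preference. Multiplying both rates by ten then leaves their quotient unchanged. We should measure the same S/R ratio for both preparations, within replicate error, with the PEG enzyme reaching a given conversion in about a tenth of the time.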